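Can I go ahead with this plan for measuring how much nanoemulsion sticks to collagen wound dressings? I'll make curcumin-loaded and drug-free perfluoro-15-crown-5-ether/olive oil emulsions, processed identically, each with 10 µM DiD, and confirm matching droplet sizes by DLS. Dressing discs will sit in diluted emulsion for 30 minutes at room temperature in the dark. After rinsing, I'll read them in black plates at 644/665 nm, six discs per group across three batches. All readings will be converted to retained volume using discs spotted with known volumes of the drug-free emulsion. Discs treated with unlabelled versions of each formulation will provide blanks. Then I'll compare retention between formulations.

Follow the DiD from the moment it enters the olive oil. Well before it meets a dressing, it goes through emulsification, probably with some heating and, if you sonicate, some radical formation. It then waits through sizing and storage in an unsaturated oil that can form peroxides, beside a perfluorocarbon that dissolves plenty of oxygen. Its polymethine chain is vulnerable to oxidation, and darkness during the disc incubation does nothing about those earlier hours.

In one formulation, though, the dye spends that time alongside curcumin, an antioxidant. More DiD may survive there, so identical processing and a nominal 10 µM need not give identical brightness. Concentrated curcumin could also alter the dye's surroundings or quench it at close range. I can't tell you the size or even the direction of the net effect, but your calibration assumes it is zero. If loaded droplets were 30% brighter, equal sticking would read as 30% greater retention, and all three batches could agree on that wrong answer.

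Once the droplets reach the collagen, things look safer. DLS covers a size difference, and DiD is lipophilic enough that little should escape into the water during a half-hour soak and rinse. In the reader, curcumin absorbs mainly blue light, so it should neither screen your 644 nm excitation nor absorb the 665 nm emission. Your unlabelled formulations handle background from the drug and dressing. However, those blanks contain no DiD, so they cannot reveal a difference in signal per droplet, and neither can standards made only from drug-free emulsion.

You will already have the material to remove that ambiguity, and it costs only some extra discs. There is no need to establish which chemistry, if any, is responsible.

Go ahead with one change: spot a standard curve from each formulation in each batch, on the day of the retention assay, and convert each disc's reading using the emulsion it actually sat in. Any brightness difference acquired during preparation then cancels out of the retained volumes.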